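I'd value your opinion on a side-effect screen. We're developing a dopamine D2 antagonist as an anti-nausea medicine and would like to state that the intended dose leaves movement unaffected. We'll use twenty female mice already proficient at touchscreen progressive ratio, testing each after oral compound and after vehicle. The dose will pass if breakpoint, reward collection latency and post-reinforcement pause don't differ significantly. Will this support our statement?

Not as it stands, because a dose that reduces movement could pass. In well-trained males, intraperitoneal sulpiride at 100 mg/kg, given 20 minutes beforehand, produces no clear change in any of your three criteria, yet chamber activity drops by nearly a third. That doesn't happen with every regimen, so for females and a new oral compound it is a risk to check directly.

I would amend the screen this way. Log beam interruptions during the task, 6 cm from the screen and 3 cm from the magazine, and express each as a rate. Agree beforehand how much slowing would matter. Calculate each female's percentage change from vehicle for the two rates and your three existing measures, keeping all five separate, and compare their confidence intervals. Look for decreases in rates and increases in latencies.

If activity alone clearly falls, report reduced activity with no detected task effect at that dose and delay. Pass the dose only when the intervals exclude meaningful change in both activity and performance.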